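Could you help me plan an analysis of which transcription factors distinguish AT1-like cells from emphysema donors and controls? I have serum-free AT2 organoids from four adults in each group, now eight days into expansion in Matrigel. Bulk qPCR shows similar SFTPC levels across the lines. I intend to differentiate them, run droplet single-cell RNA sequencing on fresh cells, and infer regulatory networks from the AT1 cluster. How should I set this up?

Your networks depend on recovering uninjured cells. The usual differentiation, which removes Wnt activators and growth factors while inhibiting LATS, can leave adult organoids vacuolated and hard to separate, so damage could masquerade as disease biology. AGER induction does not need that removal.

Around day ten, add a LATS inhibitor (try 10 µM TRULI) to complete expansion medium for seven days. Digest in TrypLE, checking every four minutes for up to thirty. Confirm live yield on spare domes, since the benefit is unquantified. Infer networks within AGER-positive cells, treating them as largely transitional, because AT2 cells will persist alongside them.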